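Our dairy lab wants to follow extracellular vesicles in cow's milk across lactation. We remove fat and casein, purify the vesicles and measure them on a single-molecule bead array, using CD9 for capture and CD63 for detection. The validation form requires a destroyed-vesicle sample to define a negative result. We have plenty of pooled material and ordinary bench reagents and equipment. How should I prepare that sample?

Use about 20 minutes of cooled sonication, without adding detergent. Your array responds to any scrap of membrane holding CD9 and CD63 together, so the pieces must become small enough that few contain both. Lysis with Tween-20 can push the reading up instead, approaching threefold at 15%, probably because each vesicle yields several countable scraps. Brief sonication is also unreliable.

Dispense five identical portions of your pool and sonicate them for 0, 5, 10, 20 and 30 minutes. Load the same amount of each, along with a blank. Working in average enzymes per bead, divide each blank-subtracted reading by the blank-subtracted reading at time zero. Put the earliest time at which this ratio settles close to zero on your validation form.

If you have separate CD9 and CD63 assays, check that each antigen survives that treatment, since ruined epitopes would also silence the array.

This advice rests on limited work with plasma vesicles and a different antibody pair. Your own time course will tell you whether it carries over to milk.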